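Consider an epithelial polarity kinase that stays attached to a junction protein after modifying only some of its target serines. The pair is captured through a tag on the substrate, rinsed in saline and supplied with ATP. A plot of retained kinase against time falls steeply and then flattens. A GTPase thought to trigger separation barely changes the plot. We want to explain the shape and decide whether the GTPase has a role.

Begin with the last phosphate transfer, which leaves ADP in the active site. Another ATP cannot bind until that ADP leaves. If departure is slow, a regulator can control disassembly by hastening it.

During lysis and rinsing, however, any ADP that escapes goes unreplaced. The beads can therefore carry two populations. A fraction P retains ADP and resists release over a short assay. The remaining 1 − P is empty, accepts ATP immediately and dissociates with rate constant k. Adding their contributions gives the retained fraction:

F(t) = P + (1 − P)exp(−kt).

On this model, the steep fall roughly measures how much kinase was emptied during preparation. Those molecules have already passed the regulated step, so the GTPase has nothing to accelerate. To see its effect, we must push P toward one by returning ADP before ATP arrives.

1. Transfer the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Incubate half with 10 µM ADP and half without. Choose a loading time beyond which ATP-only release falls no further. Avoid further nucleotide-free rinses, which would undo the loading.
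3. Give portions of each half buffer, 100 µM ATP, activated GTPase, or both. Free ADP competes with ATP, so titrate their ratio for this kinase and then fix it across loaded samples.
4. Include a reaction with AMP-PNP replacing ATP to ask whether binding alone suffices.
5. Sample from zero to 15 minutes at 16 °C.
6. Express kinase relative to bead-bound substrate, scale to time zero, and fit P and k.

The model predicts that loading shrinks the fast fall and that GTPase plus ATP restores release. Its support comes from bead assays on a single complex, so check the mechanism by measuring ADP dissociation directly. If loading has no effect, turn to missing partners, membranes or phosphatases.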